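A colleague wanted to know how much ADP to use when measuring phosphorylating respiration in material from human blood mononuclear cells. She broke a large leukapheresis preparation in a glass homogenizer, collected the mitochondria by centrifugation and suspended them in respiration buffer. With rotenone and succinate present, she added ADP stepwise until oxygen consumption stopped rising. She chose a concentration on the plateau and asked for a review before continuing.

These mitochondria were released mechanically, so ADP reaches them without digitonin. Choosing the fastest rate causes trouble when digitonin is titrated into whole mononuclear cells. There the response is biphasic, the peak dose depresses uncoupled capacity, and the dose must come from full runs in which uncoupled and ADP-stimulated rates are high and about equal. Her preparation contains no detergent to overdose, and her curve simply shows saturation with ADP. A concentration on the plateau is the right choice, and she can continue as planned.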